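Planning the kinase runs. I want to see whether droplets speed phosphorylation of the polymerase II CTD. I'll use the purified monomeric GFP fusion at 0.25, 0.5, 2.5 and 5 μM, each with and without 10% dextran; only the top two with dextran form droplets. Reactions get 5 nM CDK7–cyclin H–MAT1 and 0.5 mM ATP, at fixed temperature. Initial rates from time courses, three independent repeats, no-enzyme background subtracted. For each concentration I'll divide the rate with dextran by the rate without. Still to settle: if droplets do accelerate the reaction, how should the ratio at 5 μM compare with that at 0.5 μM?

The ratio should be higher at 5 μM than at 0.5 μM. At 0.5 μM, both reactions are in a single phase, so the ratio measures only what dextran does in solution. At 5 μM, it includes that effect plus the acceleration from droplets.

Dextran could change the rate by itself, through crowding or viscosity, so the 0.5 μM ratio need not be 1. However, the same 10% dextran is present at every substrate concentration, and a general effect on the kinase would scale all four ratios alike. To mimic droplets, it would have to favour the reaction selectively at the higher concentrations. The most obvious concentration-dependent effect, crowding that tightens substrate binding, would help most at low substrate and fade towards saturation, which is the opposite direction. The two concentrations without droplets already provide the baseline I need.

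I therefore expect similar ratios at 0.25 and 0.5 μM, then a step up at 2.5 and 5 μM, where droplets appear. The 5 μM ratio need not exceed the 2.5 μM one, since that depends on how the kinase partitions and how close it is to saturation.

I will divide the 5 μM ratio by the 0.5 μM ratio in each of the three repeats. A value consistently above 1 supports acceleration by droplets. For illustration, ratios of 3 and 1.2 would indicate roughly a 2.5-fold gain beyond the effect of dextran alone.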